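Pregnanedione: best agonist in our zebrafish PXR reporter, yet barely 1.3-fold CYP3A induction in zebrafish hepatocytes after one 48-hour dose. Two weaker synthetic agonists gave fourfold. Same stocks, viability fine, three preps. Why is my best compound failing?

Your hepatocytes are probably metabolising the pregnanedione before it has time to work. Liver cells rapidly reduce and conjugate steroids like this, whereas most reporter lines clear them much more slowly. A single dose may give only a brief pulse of activation that has faded by 48 hours, while weaker but more stable synthetics keep working. Their fourfold response shows that your cells are inducible. Steroids and bile salts can look better in the reporter than in zebrafish hepatocytes, so use it to choose concentrations, and rank maximal induction in the hepatocytes themselves.

Metabolism isn't proven to cause that gap, so I'd test it in one experiment.

1. Give a single dose and measure CYP3A mRNA at 6, 12, 24 and 48 hours, with matched vehicles and one synthetic agonist. An early rise that then fades would fit depletion.
2. In parallel, replace the medium with fresh compound every 8 to 12 hours, changing the controls on the same schedule. Include your current concentration and ones three and ten times higher, as solubility and viability allow.
3. Save medium at 0, 1, 4, 8 and 24 hours from wells with and without cells, quench in cold acetonitrile, and measure parent by LC-MS. Loss only with cells points to metabolism or uptake.

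If renewal restores induction, adopt that schedule or simply harvest earlier. Should the parent disappear within an hour or two, even renewal may fall short, so use more medium per cell and rely on early mRNA.

The next possibility is that the steroid is sticking to plastic or serum protein. Loss from cell-free wells reveals adsorption or precipitation, so make dilutions in glass just before dosing. Serum binding won't show up as loss, so match the serum content between assays.

If the parent persists and still does nothing, the reporter may be overstating its efficacy, particularly if it uses a GAL4 fusion with the ligand-binding domain. Retest with full-length zebrafish PXR and a cyp3a65 promoter, and use a synthetic as your routine positive control meanwhile.

If your 1.3-fold is enzyme activity, wash the cells well before adding substrate, because residual steroid can compete for CYP3A and hide induction.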